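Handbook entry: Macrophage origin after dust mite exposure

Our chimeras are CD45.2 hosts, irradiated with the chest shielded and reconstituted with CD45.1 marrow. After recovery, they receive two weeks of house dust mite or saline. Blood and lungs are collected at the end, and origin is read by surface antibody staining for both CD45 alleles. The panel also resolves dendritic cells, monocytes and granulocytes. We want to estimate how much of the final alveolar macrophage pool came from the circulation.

A hasty report would call every host macrophage resident and underestimate recruitment, since shielding leaves some host marrow producing monocytes. The standard correction for blood chimerism handles this.

1. Keep the endpoint harvest. Extra specificity harvests during challenge are needed when residents are marked with intranasal PKH26, which dendritic cells can transiently acquire. Here each cell expresses its own inherited allele, and engulfing a neighbor does not change its genotype.

2. Gate live, single alveolar macrophages and blood monocytes as usual. Exclude events positive for both alleles, because they cannot be assigned cleanly.

3. Calculate the donor fraction in each population as CD45.1 cells divided by all assigned cells. Do this for each mouse, because engraftment varies.

4. Divide the macrophage donor fraction by the monocyte donor fraction. Provided blood chimerism has been stable, this estimates the share derived from circulating cells since reconstitution.

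5. Compare allergen and saline groups, and report absolute counts too. Saline mice show how much replacement would have happened without allergen.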